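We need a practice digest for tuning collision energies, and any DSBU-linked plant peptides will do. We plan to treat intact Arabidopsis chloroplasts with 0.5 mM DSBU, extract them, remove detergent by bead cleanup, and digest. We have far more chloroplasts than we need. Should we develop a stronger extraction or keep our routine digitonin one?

Detergent reaching the spectrometer is the usual concern, but your cleanup deals with that.

What catches my eye is that you bond the material together before dissolving it, which can leave part of it behind. DSBU lowers digitonin recovery from chloroplasts, probably by tethering thylakoids to each other. Someone surveying assemblies above 2 MDa would miss much of their target and should extract with SDS.

You may well lose some material too. For that to mislead you, though, your answer would have to depend on which assemblies were recovered. A linked peptide fragments in the same way whatever stayed in the pellet, and at this low dose your surplus covers a reduced yield. Keep the digitonin routine, clean up and digest as usual, and tune on the linked peptides it provides.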